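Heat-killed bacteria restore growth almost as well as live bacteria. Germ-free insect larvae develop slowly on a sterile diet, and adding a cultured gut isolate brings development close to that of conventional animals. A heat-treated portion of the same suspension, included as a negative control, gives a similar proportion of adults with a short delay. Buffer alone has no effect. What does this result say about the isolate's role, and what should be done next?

The isolate is most likely acting as food, supplying something the sterile diet lacks. Colonization and active metabolism appear unnecessary for most of the benefit at this dose, though a heavy inoculum may hide their contribution by delivering nutrients already made in culture. The short delay fits live cells multiplying to provide more of the nutrient, or heat destroying some of it. A less likely explanation is that a heat-stable component, such as cell wall material, stimulates the larva's digestion or growth.

First make sure the cells were dead, because a few survivors regrowing in the diet would also give rescue with a delay. Plate the heated suspension undiluted, put a larger volume into enrichment broth, and culture larvae and diet from that treatment at the end. If anything grows, repeat with a validated kill, such as autoclaving.

If it is sterile, run a dose series of washed live and killed cells, for example 0.1, 1 and 10 times the present dose, alongside buffer and conventional controls. Use at least five containers per treatment, and score time to pupation and adult mass, since the proportion reaching adulthood can hide differences. Include an unrelated killed bacterium, such as E. coli, at equal biomass. Rescue that needs a lot of either killed organism suggests general nutrition, while rescue by very little suggests a micronutrient or signal. If repeated feeding of dead cells removes the delay, quantity was probably the limit.

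If the isolate multiplies in the diet, extend the series down to roughly 10³ cells per mL or gram, though the useful dose for your insect is uncertain. Count CFU in diet and washed larvae. A low dose where only live cells rescue points to a benefit from bacterial growth or activity, and is the one to use for testing metabolic mutants later.

Then try replacing the bacteria with a B vitamin mix, casein or amino acids, and yeast extract, each separately. B vitamins are a particularly good bet if the diet is autoclaved, so add them filter-sterilized after cooling. When a mixture works, omit its components one at a time. If none works, test soluble lysate against the cell wall fraction.

The isolate could still be a useful symbiont in nature, which you can explore by asking whether a small live inoculum persists and helps on a natural diet. From here on, use buffer as the negative control and treat killed cells as an experimental group.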